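Genetic driver lines are meant to reveal a fly neuron's normal shape by labelling it. One line apparently shortens the branches it labels, possibly through toxicity, so confirmation needs an independent method. In general, a label shared by every specimen can alter them without being noticed.

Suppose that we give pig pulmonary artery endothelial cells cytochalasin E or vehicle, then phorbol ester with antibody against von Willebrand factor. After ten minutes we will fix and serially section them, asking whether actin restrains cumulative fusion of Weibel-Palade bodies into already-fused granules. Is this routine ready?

Again, all specimens are labelled while alive.

- The antibody corresponds to the driver.
- Extra fusion corresponds to shortened branches.
- Labelling after fixation supplies the independent method.

Suspect an overestimate of actin's role, though pig cells need checking. Unlike the driver, this label does little by itself. In the endothelial cultures where the effect is known, cytochalasin alone prolongs opening without increasing cumulative fusion. With antibody, roughly half of events become cumulative, probably because trapped cargo stalls membrane retrieval.

Add drug and vehicle groups stimulated without antibody. Gold-label external cargo in all four after fixation, without permeabilisation, and score the fraction of fused granules touching another. If the antibody is responsible, the drug's effect should disappear in the added pair.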